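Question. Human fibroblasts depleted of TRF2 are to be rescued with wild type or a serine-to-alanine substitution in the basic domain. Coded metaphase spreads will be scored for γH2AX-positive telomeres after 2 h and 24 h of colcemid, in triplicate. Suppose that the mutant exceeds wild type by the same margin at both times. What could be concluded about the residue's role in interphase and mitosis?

Model answer. Both observations are made after the treatment has started, in cells whose speed of response may have been changed. A difference that predates a treatment and one that develops fully before the first sample give the same pair of readings.

The conventional interpretation is that the margin comes from interphase and that mitosis adds nothing to it. This rests on telomeres staying protected for about four hours of arrest. Since replacing a single TRF2 residue can apparently shorten that period, the entire margin could be mitotic, and the conventional answer would be backwards.

The substitution therefore impairs protection, but the stage must be left unassigned until interphase is examined. Count foci in about 45 untreated nuclei per line per replicate, with controls showing that depletion increases them and wild type reverses the increase. Compare nuclei only with nuclei, since detection differs on spreads. If the mutant is raised there too, inheritance may explain some or all of the margin. If it is normal, the 2 h excess indicates that mitotic deprotection has been accelerated.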